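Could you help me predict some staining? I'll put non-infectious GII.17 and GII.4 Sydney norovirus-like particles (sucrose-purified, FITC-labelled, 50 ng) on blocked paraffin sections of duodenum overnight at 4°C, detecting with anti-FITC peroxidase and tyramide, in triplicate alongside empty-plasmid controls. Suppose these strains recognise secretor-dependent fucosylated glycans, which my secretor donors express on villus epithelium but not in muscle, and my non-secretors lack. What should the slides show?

Both particle types should stain the villus epithelium of your secretor donors, most strongly along the brush border and probably in some goblet cells and mucus. Muscle, non-secretor sections and empty-plasmid controls should be blank or close to background.

The FITC label could in principle upset this, because it couples to surface lysines and adds some hydrophobicity and negative charge. To erase the staining, though, it would have to disable most of the glycan-binding sites. The core fucose contacts in GII capsids come from residues such as arginine, aspartate and threonine, which FITC does not appreciably modify. Each particle also has about 180 capsid subunits and grips dense glycans at several points, so obstructing some sites should cost little, especially with overnight binding and tyramide amplification. Any stickiness from the dye would have no reason to follow secretor status. It would appear as background in muscle and non-secretor tissue too, and should be slight with ordinary labelling and only 50 ng on a blocked section.

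The expected pattern therefore holds. The two strains may differ in intensity, but across your triplicates both GII.17 and GII.4 Sydney should outline the secretor villi clearly, leaving the underlying muscle and the non-secretor duodenum essentially unstained.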